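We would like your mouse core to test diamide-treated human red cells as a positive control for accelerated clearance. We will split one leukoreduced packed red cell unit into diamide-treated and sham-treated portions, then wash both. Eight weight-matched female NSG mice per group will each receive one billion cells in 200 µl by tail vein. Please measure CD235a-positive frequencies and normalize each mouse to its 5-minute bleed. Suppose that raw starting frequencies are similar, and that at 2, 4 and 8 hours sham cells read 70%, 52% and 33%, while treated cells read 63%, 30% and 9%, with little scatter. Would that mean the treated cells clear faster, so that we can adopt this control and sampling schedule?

Both portions come from one leukoreduced unit and both are washed, so donor, storage age and handling are shared, and little free diamide reaches the mouse. Fragile treated cells could lyse and leave with the wash supernatant. That would remove the most damaged cells and shrink the difference, so it cannot explain faster loss of those injected.

The next interval, from injection to the first bleed, is the one that normalization hides. Human red cells can disappear quickly in mice, and heavy early removal of treated cells would leave a baseline made up of resistant survivors. Here, however, equal doses in weight-matched animals give similar raw starting frequencies. There is therefore no sign of substantial unequal loss before five minutes, and the baselines are comparable.

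Thereafter, a cell can keep circulating, lyse, or be retained by the liver or spleen. NSG mice retain macrophages, so the substantial sham decline is expected. Lysis and retention both count as clearance for this purpose. Cells could also circulate uncounted if diamide impaired CD235a staining, but that should already show at five minutes, and glycophorin A is abundant enough that modest dimming would leave them positive. The denominator consists mostly of mouse red cells, and small, identical bleeds remove both species in proportion.

The treated-to-sham ratios are 0.90, 0.58 and 0.27 at 2, 4 and 8 hours. Half the starting signal is gone by roughly 2.6 hours for treated cells and 4.3 hours for sham. The first gap is modest, but the later gaps of 22 and 24 percentage points are convincing with eight mice per group and little scatter, and both populations remain measurable throughout.

Yes, those results would show with high confidence that diamide-treated cells clear from the circulation faster than sham cells. Adopt the control and the 5-minute, 2-, 4- and 8-hour schedule as proposed.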